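How much of a treatment's effect belongs to its advertised ingredient?

Gene editors sometimes judge success by how much protein disappears. But just directing a prime editor's DNA-nicking enzyme to a gene can lower the protein without any edit, for reasons unknown. An editor sent nowhere is therefore a flattering control.

Biochemists can likewise mistake a transporter for a calcium-regulated one when it stops working in calcium-free, low-salt buffer. Its artificial membrane probably just needs divalent ions, since magnesium serves equally well. Both controls remove more than the property in question.

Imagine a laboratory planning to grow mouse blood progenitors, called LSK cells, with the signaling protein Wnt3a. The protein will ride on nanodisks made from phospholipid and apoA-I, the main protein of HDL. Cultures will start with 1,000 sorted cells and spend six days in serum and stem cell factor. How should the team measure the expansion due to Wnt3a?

The ingredient cannot be added in this form without adding something else, and such companions can move a measurement themselves. The disk occupies the place of the nicking enzyme or calcium's charge. Compared with plain buffer, Wnt3a would receive credit for the disk's work.

No analogy tells us which way disks push, and HDL's suppression of progenitors in animals is misleading. Limited evidence shows that empty disks can increase both total cells and absolute LSK numbers. They do so by an unknown mechanism, without detectably stabilizing β-catenin, the usual sign of Wnt signaling.

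The team needs buffer, empty disks and loaded disks, with lipid, apoA-I, leftover detergent and feeding matched. They should count LSK cells outright, since percentages can hide growth. Empty divided by buffer gives the carrier's effect, and loaded divided by empty gives Wnt3a's addition.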